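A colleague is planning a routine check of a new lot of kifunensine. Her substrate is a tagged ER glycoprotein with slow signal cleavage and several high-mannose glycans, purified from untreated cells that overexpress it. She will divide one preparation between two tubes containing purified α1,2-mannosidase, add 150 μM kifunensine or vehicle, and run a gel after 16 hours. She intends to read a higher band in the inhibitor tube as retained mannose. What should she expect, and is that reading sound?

Her reading is sound. The dose and duration resemble a case that does need care: in living human cells, long, high-dose kifunensine treatment can give overexpressed EDEM1, which loses its signal sequence slowly, a shift that persists without N-glycans. Interpreting that kind of experiment calls for control and treated samples with and without PNGase F.

Here, though, the drug never meets a cell. Both tubes receive the same finished protein, made before any inhibitor was present. Whatever signal sequence or other modifications it carries are shared at the outset, and the reaction being compared is mannose removal by a purified enzyme.

If the lot is active, she should expect the inhibited sample to stay near the starting material and the vehicle sample to run slightly faster as it is trimmed. The difference may be small, because each mannose contributes only about 160 daltons, so the gel must resolve that region well.

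She should go ahead without an added digest and attribute the higher band to retained mannose.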